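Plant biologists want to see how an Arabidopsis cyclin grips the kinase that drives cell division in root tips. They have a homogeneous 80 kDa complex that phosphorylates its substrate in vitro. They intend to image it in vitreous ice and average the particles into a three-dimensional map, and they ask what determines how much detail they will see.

Each projection supplies one plane through Fourier space, so a complete map needs many viewing directions. Before freezing, particles repeatedly meet the water's surface. If one face sticks, their planes coincide, and further imaging adds no depth information. The sample itself must therefore change.

Freeze 0.4 mg/mL complex with and without 200 µM of the lysine-rich, 21-residue additive peptide resembling cyclin B1's amino end. It may compete for that surface, though both the mechanism and its usefulness for plant proteins are unproven. Reconstruct at least 500 movies from each, and continue only with diverse angles and unstreaked density.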